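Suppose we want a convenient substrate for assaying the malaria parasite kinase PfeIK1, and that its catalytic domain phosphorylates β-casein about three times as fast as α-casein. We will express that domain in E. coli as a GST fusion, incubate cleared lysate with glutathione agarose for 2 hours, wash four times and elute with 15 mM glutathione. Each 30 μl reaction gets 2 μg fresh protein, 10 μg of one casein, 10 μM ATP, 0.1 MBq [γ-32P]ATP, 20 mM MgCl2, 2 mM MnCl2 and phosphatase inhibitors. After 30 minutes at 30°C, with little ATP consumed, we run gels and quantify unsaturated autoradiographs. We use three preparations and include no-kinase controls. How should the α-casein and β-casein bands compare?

The label begins in 300 pmol of ATP per reaction, at the same specific activity in both tubes. Each casein has a mass near 24 kDa, so 10 μg supplies about 420 pmol. With little ATP consumed, only a small fraction of either substrate can be labelled, and neither reaction should plateau through depletion. Phosphate already on the caseins is unlabelled and adds no signal.

Some label may go onto the kinase itself or onto copurifying proteins. The intact fusion runs well above casein, although free GST and some fragments could run nearby. These would need to be labelled almost as strongly as α-casein to compress the ratio substantially, which is unlikely for minor species beside 10 μg of substrate. A lane containing kinase without casein would show this. Washed E. coli preparations are also unlikely to carry much casein kinase activity, and the no-kinase controls cover activity in the caseins themselves.

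Once transferred, the label could be lost through hydrolysis or incomplete recovery. Phosphatases are inhibited, and serine and threonine phosphates survive ordinary electrophoresis. Magnesium and manganese can aggregate caseins, but adding SDS sample buffer to the whole reaction recovers that material. Free ATP runs ahead, and unsaturated exposure keeps the remaining signal comparable.

The β-casein band should therefore carry about three times the background-subtracted signal of the α-casein band, integrating all of the latter if it resolves into components. β-casein is the more sensitive substrate for this assay.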